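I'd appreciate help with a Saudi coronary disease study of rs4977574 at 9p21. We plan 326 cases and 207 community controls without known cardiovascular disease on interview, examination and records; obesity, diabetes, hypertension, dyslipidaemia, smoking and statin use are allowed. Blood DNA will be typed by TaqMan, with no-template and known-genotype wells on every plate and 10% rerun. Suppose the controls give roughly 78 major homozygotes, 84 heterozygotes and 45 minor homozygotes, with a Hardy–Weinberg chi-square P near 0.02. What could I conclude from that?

The Hardy–Weinberg test compares genotype counts with those expected from random pairing of alleles. Your minor allele frequency is 0.42, predicting about 70, 101 and 37, so you have roughly 17 too few heterozygotes, a 17% deficit.

Could admitting controls with diabetes, obesity or dyslipidaemia explain that? Selection on those traits would have to strongly favour both homozygotes over heterozygotes. This variant affects coronary risk largely independently of them, and your controls are not selected for having them, so your eligibility criteria can stay.

You can conclude that there is a nominally significant heterozygote deficit, but the test cannot identify its cause. Chance is credible at P near 0.02. Consanguinity and tribal substructure push in this direction, although a population inbreeding coefficient of roughly 0.02–0.03 would explain only two or three missing heterozygotes. Your plate controls and reruns make random typing errors unlikely, though consistent allele dropout would repeat. Inspect the cluster plots and sequence some homozygotes. If the calls hold, keep the SNP, report the departure and test association by logistic regression on genotypes.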